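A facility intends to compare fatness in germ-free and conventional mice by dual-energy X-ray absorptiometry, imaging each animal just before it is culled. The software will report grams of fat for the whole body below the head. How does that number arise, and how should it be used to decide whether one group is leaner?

The instrument divides soft material into fat and lean by its attenuation at two X-ray energies. Gut contents lie in the beam, so they too are assigned. Ignoring other errors,

reported fat = tissue fat + p × caecal mass,

where p is the share assigned to fat. Between groups, the last term need not cancel, since a germ-free caecum weighs roughly 3 g and a conventional one 0.5 g.

That p is appreciable here is an assumption. The known trouble concerns EchoMRI in young adult, chow-fed C57BL/6J males, where germ-free fat values fall variably, by up to half, after death and caecum removal, probably through misread contents. For X-rays, this is grounds for checking.

Dissected fat contains no caecal term. So let one person take out the caecum, and a second, blinded person weigh interscapular brown, inguinal white and visceral white depots to predefined limits. Plot reported fat against their sum. An upward offset or extra scatter among germ-free mice suggests interference.

Decide which group is leaner from the depot weights, presented as an index because they cover only some body fat.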